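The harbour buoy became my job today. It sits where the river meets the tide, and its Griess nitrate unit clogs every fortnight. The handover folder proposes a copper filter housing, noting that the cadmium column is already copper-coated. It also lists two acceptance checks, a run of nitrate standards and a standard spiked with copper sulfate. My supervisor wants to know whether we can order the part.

Both checks could pass while the buoy misses a fifth to nine-tenths of the nitrate. Cadmium systems tolerate Cu(II), and the column's coating should remain metallic. The suspected culprit is Cu(I), preserved by estuarine thiols and chloride, which consumes the diazonium intermediate.

So I will order a plastic housing and plenty of polyethersulfone filters. Copper would first have to match plastic, within replicate scatter, in freshly collected harbour water from low through high tide, left standing as long as it would on the buoy. Clean solutions cannot settle this.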